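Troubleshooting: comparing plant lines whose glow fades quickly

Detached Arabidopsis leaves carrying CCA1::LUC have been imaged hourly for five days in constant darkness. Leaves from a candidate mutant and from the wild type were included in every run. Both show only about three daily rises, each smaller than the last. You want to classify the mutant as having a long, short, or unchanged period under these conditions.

Risk: A single period readout can misclassify the line. As a rhythm fades, its shape may change and move crests, dips, and flanks by different amounts. The mutant can then test as significantly long by one readout and significantly short by another.

Remedy: Subtract a centered 24-hour moving mean, smooth over three hours, and fix one analysis window. Check that the wild type is rhythmic enough to serve as a reference. For every leaf, fit a damped cosine, then separately average the intervals between peaks, between troughs, between rising mean-crossings, and between falling mean-crossings. Compare genotypes on each of these five periods, using 10,000 label shuffles within runs and Bonferroni correction. A combined period would mask any conflict.

Interpretation: Assign "long" or "short" when all five differences share a sign, and give their range. If only one readout shows an effect, keep the assignment tentative. If significant differences run both ways, enter "unresolved," which does not mean unchanged.

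Limits: Evidence for such reversals is narrow and may not carry over to leaves. Verify the classification with another clock reporter.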